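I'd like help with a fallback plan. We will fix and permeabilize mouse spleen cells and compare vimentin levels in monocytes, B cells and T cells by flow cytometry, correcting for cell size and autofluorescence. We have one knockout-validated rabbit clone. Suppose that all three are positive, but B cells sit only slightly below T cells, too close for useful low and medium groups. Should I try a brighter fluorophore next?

Before widening that gap, consider that your groups would span several lineages while depending on a single binding reagent. If it detects its target more readily in one lineage, the gap partly measures that preference, and a brighter label carries the preference along.

Your B cells might then be called low expressers merely because they stain inefficiently. Equally, a large true difference might be compressed. I don't know that either happens with vimentin. But in retina, two parvalbumin antibodies can pick out the same correct cells while showing the large ones as dim and bright respectively, and no one knows why.

I would spend the money on an independent antibody, because knockout validation cannot vouch for the order of positive cells. Choose another host and preferably another epitope. Titrate both, stain separately and together to check for competition, and reverse the fluorophores. Gate on lineage markers, then compare lineages with each antibody across several mice. Trust the order if both give it and their mismatch is small compared with the gap. If they differ, resist keeping whichever separates more attractively, and sort the populations for mass spectrometry.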